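Dear student,

Wall-free plant cells given a hormone-responsive luciferase gene make the light-producing enzyme before any hormone arrives. Rest them overnight and the background hides most of their response, probably because enzyme from the supposedly idle gene has been piling up.

Likewise, delete the gene for the transporter LAT4 in a mouse's kidney, and the long-lived cells keep their existing protein for weeks. Test too soon and the transporter seems to matter less than it does. In both cases, something counted as zero is still at work.

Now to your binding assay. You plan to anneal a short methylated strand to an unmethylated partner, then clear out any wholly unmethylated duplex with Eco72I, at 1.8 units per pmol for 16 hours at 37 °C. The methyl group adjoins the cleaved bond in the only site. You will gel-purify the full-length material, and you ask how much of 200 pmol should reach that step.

Your yield depends on one small modification stopping a reaction entirely. Such barriers often leave some activity, which adds up given time. Your protected site corresponds to the idle gene or the deleted transporter, and your long digest to the overnight rest. You should therefore suspect that the cleanup will consume product, a loss you might blame on gel extraction.

The comparison supplies neither a mechanism, which is unknown here, nor a number. It is a particular fact about Eco72I that these conditions cut very roughly half of hemimethylated DNA, whichever strand is methylated, while cutting unmethylated DNA completely and sparing nearly all fully methylated DNA. The methyl group's position is no guarantee. Expect something like 100 pmol intact. Before committing the batch, digest small portions of unmethylated, top-methylated, bottom-methylated and fully methylated duplex. Measure their survival on a 20% polyacrylamide gel with 8 M urea, and scale your preparation to the loss you find.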